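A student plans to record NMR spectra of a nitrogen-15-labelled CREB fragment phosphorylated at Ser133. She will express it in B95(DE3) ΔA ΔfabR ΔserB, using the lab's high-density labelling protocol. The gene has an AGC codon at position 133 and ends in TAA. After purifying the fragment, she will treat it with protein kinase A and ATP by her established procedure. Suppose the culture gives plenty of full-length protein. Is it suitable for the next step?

**Question 1. When does a good yield from this strain mislead?**

It misleads when phosphoserine is encoded at an amber codon and the cells are isotope-labelled at high density. The strain lacks release factor 1, and under those conditions it makes plenty of full-length reporter protein, most of it without phosphate. Such constructs call for low-density growth in complete labelled medium at 37°C, with harvest about 4 hours after induction.

**Question 2. Does that apply to this fragment?**

No. AGC is an ordinary serine codon, and the phosphate is added in a tube after purification. Whether the failure comes from misreading of the amber codon or from phosphate removal inside the cell, it has nothing to act on here. There is no amber site to misread, and the fragment has left the cells before it gains its phosphate.

**Question 3. What should she do?**

The culture only has to supply labelled, unmodified protein, so a good yield means what it usually does. She should keep the high-density protocol, purify the fragment and run her kinase reaction as planned.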